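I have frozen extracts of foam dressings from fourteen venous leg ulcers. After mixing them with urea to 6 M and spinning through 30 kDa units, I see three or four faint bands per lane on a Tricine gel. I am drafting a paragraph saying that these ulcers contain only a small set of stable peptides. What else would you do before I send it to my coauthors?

I would set that paragraph aside, because filtering with nothing but urea can make a peptide-rich extract look nearly empty. For now, those bands describe only what that buffer recovered. Sequencing the same filtrates would inherit the loss.

Return to one unfiltered extract and prepare three aliquots, each with 280 µg of protein in 100 µL, since dressing extracts vary widely in concentration. Add 300 µL of freshly made 8 M urea in 10 mM Tris, pH 7.4, supplying either no additive, 0.05% final RapiGest or 0.1% final trifluoroacetic acid. Let them stand for half an hour at room temperature. Centrifuge through buffer-rinsed 30 kDa regenerated cellulose for another half hour at 10,000 g, and combine each filtrate with a 100 µL buffer wash.

Silver-stain about 22 µL of each beside 1 µL of unfiltered extract. If an additive fills out the lane, the apparent simplicity came from extraction. Pick the buffer by unique peptide count in LC-MS/MS, and redo all fourteen before writing.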